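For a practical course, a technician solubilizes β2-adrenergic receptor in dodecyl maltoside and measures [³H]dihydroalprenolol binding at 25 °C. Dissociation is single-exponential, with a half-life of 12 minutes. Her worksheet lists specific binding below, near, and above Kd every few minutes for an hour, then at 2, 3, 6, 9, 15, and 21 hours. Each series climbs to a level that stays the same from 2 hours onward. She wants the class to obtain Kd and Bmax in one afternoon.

A binding curve shows equilibrium by reaching a level that lasts, and the dissociation rate alone cannot guarantee when that will happen.

**1. When does the rule of five half-lives mislead?**

It misleads when binding passes through a maximum and then slowly relaxes, as can happen with solubilized, possibly oligomeric receptors. For M2 receptor extracted from Sf9 cells with digitonin, [³H]N-methylscopolamine binding at 30 °C tops out after some 20 minutes and later rests at a lower value between 9 and 21 hours. The fall resembles denaturation but appears to reflect sites changing to lower affinity. That system calls for about 15 hours despite its single-exponential dissociation.

**2. Does the technician face this problem?**

She does not. Her early samples are close enough together to catch a peak, and her late samples extend far enough to expose a slow fall. At all three concentrations, binding simply rises and stays there. The presence of detergent is no reason to borrow another receptor's schedule, and she has no decline to model or explain. The usual calculation is appropriate, and an overnight incubation would add nothing.

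**3. How should the class run and analyze the assay?**

First, the students calculate five half-lives, which is 5 × 12 = 60 minutes. For simple binding, this gives about 97% of the final value at the lowest concentrations and more at higher ones. A 2-hour incubation adds a comfortable margin and fits the afternoon.

Next, they prepare replicate tubes spanning roughly one-tenth to ten times Kd, with matching tubes containing excess propranolol. They use little enough receptor that less than 10% of the radioligand is bound.

After incubating at 25 °C, they rapidly separate bound from free ligand, count the samples, and subtract nonspecific binding. Finally, they fit B = Bmax·[L]/(Kd + [L]), where [L] is free radioligand, and report both parameters with confidence intervals.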